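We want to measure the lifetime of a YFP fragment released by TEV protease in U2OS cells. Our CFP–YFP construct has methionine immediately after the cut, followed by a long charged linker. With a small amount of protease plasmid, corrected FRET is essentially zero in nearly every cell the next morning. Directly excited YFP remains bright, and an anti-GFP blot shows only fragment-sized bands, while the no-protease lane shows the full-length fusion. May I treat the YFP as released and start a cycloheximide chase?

Data like these arise when the protease separates the two fluorophores and they diffuse apart. Energy transfer stops, the acceptor still fluoresces when excited directly, and the fusion band gives way to its fragments.

Overnight expression does not always achieve that. A site pressed against a folded domain can stay largely uncut, and methionine after the cut can then leave FRET almost at its control value. Such a construct calls for glycine at that position and a charged spacer. Your blot, however, shows no remaining fusion at a low protease dose, in agreement with the imaging. Your site is evidently accessible enough with methionine in place, so there is nothing to redesign.

Go ahead with the chase. Add cycloheximide, collect a time-zero sample and several later ones, and quantify YFP within the linear range of your assay, making sure it is distinguished from CFP. Normalize to time zero. If the decline is exponential, fit its rate constant k and report the half-life as ln(2)/k.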